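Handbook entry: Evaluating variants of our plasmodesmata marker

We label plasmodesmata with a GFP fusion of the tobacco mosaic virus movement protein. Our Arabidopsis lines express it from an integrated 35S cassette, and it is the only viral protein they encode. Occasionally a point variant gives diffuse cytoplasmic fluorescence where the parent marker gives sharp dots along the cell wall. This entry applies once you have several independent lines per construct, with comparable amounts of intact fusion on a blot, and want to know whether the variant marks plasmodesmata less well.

Compare the variant directly with the parent marker. When a protein comes from a replicating viral genome, poor replication can alter its appearance, and unrelated mutants with equally low replication and protein levels are needed. These lines encode no viral replicase, so that explanation cannot apply.

1. Grow the lines together and sample leaves of equal age, because plasmodesmata change during development.

2. Stain callose with aniline blue to locate plasmodesmata independently of GFP.

3. Image random fields at fixed settings, including an untransformed leaf to establish background.

4. For each cell, divide background-corrected GFP intensity at callose spots by that in the cytoplasm. This separates targeting from overall brightness.

5. Summarize by plant and then by line, because cells from one plant are not independent.

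6. Report a consistently lower ratio as poorer targeting, and keep the parent marker in that case.

Laboratories have had mixed results when comparing viral protein localization across expression systems, so recheck the marker if you change promoter or host.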